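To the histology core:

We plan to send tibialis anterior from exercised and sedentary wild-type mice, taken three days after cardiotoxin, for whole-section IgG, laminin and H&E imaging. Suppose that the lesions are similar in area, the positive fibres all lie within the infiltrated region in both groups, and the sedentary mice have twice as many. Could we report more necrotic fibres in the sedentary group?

Reply:

Whenever a single stain defines a category across different conditions, we ask whether one condition brings in a second kind of cell. IgG can do that. In injured muscle with weakened autophagy, normal-looking fibres far beyond the infiltrate can contain IgG and internalised dystrophin, and apparently survive. Unless scored as leaky and followed up, they inflate that group's death count.

Such fibres lack surrounding infiltrate, though. In the outcome you describe, we would have imaged the entire section and found every positive fibre inside the infiltrated lesion, which is where conventional counting is adequate.

So yes, you could report more necrotic fibres at day 3. We'll count blind as usual, and return IgG-positive fibres as a percentage of all fibres for each animal, together with lesion area.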